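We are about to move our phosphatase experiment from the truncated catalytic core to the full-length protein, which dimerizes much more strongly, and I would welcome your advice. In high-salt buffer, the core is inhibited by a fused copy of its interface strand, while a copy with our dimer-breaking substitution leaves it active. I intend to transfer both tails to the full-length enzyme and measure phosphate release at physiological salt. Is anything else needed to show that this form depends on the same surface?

Add a scrambled tail, because your control has only been shown to be inert on the core in high salt. The mutant strand is a weakened ligand tethered next to an intact site. Whatever makes the full-length protein bind its partner more firmly could tighten its hold on that strand as well, even to the point of complete inhibition. A real block would then look like an artifact.

Start by confirming that the flexible linker still allows native docking from the full-length terminus. Keep that linker and rearrange the strand's residues so that the important side chains fall out of register. Then assay equal concentrations of unfused, native-tail and scrambled full-length enzyme at physiological salt. Include the point mutant if you have room.

Inhibition by the native tail, with normal phosphate release from the scramble, implicates the surface whatever the point mutant does. It won't identify what normally binds there. Should the scramble inhibit, make a second one and a linker-only fusion.

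Support for this caution is limited to one enzyme, with salt and protein form not disentangled, so recheck whenever you alter either.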